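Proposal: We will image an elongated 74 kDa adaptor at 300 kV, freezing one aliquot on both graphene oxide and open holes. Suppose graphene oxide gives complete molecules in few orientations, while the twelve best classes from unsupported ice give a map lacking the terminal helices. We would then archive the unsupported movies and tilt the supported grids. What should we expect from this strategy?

Review: Proteolysis in the tube is the obvious worry, but the same aliquot gives whole molecules on the support. My concern is that a whole dataset is being judged by its best-populated averages. An average reports what most members share, and a different minority can vanish behind it. Your twelve classes would establish only that partial molecules dominate. Expect to lose signal by tilting, for an uncertain gain, while possibly archiving the very views you need.

Unsupported ice can hold an intact minority oriented differently from particles on graphene oxide, though the evidence comes from one protein. Return to the full stack, rejects included, remove the dominant partial classes, and repeat 2D classification with more classes. Select for secondary structure and the terminal helices in 2D, since 3D classification can separate them less accurately. Merge the intact sets if their views are complementary. Only if the gaps remain should you test a 30–35° tilt.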